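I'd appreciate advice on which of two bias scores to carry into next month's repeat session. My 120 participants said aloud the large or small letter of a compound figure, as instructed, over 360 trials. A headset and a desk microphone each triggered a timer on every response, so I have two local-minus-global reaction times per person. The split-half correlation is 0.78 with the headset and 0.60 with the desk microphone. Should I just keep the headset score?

Keep the headset score. A higher split-half can point the wrong way when you compare different tasks, such as instructed letter naming and undirected matching, because the biases they measure differ in how long they last. Your two scores time the very same utterances. Whatever changes in a participant by next month changes for both, so the cleaner recording should also repeat better.

Check that accuracy reaches 0.6 in each level-by-congruence cell, and calculate both scores from the same correct trials, using median local minus median global time. Apply 2h/(1+h) to each split-half correlation h, which gives about 0.88 and 0.75. Bootstrap participants, keeping their two scores together, for an interval on the difference. Then use the same headset and trigger settings next month.

Since retest is roughly stability × √(reliability₁ × reliability₂), and the stability of the underlying bias is shared, expect the headset's retest correlation to be about a sixth higher. It will probably still be modest, as is usual for instructed tasks, but that does not affect which microphone to use.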